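In automated flow cytometry that stains successive bacterial samples in shared chambers and tubing, washing between samples with full-strength or 10% FlowClean slightly alters DAPI fingerprints, even after two water rinses. A 1% solution cleans about as well as 10% without that change. For some species, neat cleaner also leaves as much carryover as plain water, although for others it cleans at least as well as diluted cleaner. Using the cleaner neat can therefore distort your measurement with little or no gain in cleaning. This happens on the OC-300 sampler, where the fingerprint change is known in live Kocuria rhizophila. Keep it in mind whenever a cleaner passes through the chambers in which your next sample is prepared.

The likely explanation is that droplets of cleaner survive rinsing and their protease acts on the next sample, although differences between cultures could account for part of the shift. Why neat cleaner removes some species less well than diluted cleaner is unknown.

Dilute FlowClean to 1% in ultrapure water, for example 5 mL plus 495 mL, and run it through all ports, chambers and syringes after every measurement. Then rinse the same path with ultrapure water. Two rinses are a workable number.

Compared with water alone, this wash cuts carryover by half or more for some species, while for others it makes little difference. It still leaves roughly 1–4% carryover on this sampler. Carryover alone can therefore account for a population present at a few percent of its concentration in the preceding sample.

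This behaviour is known for pure cultures on one instrument setup. With other samplers, species, stains, cleaners or mixed communities, check both carryover and fingerprints before trusting any wash, including the diluted one.

To check, split one culture, measure a background water blank, and run a few alternating sample and blank pairs with each of three washes: water, 1% FlowClean and your current wash. Subtract the background from each blank's cell concentration and divide by the concentration of the preceding sample to get carryover. Compare the fingerprints with those from water-only washing.

For DAPI fingerprinting on this sampler, wash with 1% FlowClean. Elsewhere, start with 1% FlowClean and keep it if it preserves your fingerprints and cleans about as well as the best wash in your check.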